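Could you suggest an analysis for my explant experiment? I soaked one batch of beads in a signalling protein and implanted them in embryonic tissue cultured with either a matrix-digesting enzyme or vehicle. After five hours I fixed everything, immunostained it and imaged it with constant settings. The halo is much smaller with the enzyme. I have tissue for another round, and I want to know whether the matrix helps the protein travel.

Start with the beads, which you might otherwise mask out. Digested tissue can run a bead down despite equal loading, so a small late halo may follow extensive early spread.

1. Use your next round to fix both groups in parallel at one, two and five hours, including blank beads.
2. Read a narrow band just inside every bead's perimeter. If it saturates, add one shorter exposure common to all groups.
3. Read the tissue in 10 µm rings to about 200 µm. Subtract the corresponding blank values from beads and rings, and scale to one shared reference.
4. Test bead signal by two-way ANOVA for treatment and time, and inspect the confidence intervals.
5. Compare profile areas and fitted decay slopes where the beads match. If they diverge, report that and use the earlier, matched times.

Avoid dividing by final bead intensity, because the halo also records what the bead released earlier. Without a matched time, source and tissue effects remain inseparable. Support for this schedule is limited to one ligand and tissue, so sample sooner if your beads already differ at one hour.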